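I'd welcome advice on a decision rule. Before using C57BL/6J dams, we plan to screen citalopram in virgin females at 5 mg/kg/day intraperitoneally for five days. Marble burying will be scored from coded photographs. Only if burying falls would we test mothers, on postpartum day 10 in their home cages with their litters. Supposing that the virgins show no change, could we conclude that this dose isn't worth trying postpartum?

Observer bias is the usual concern with marble counts, but your coded photographs take care of it.

What troubles me is that one population is setting the threshold for another. Whatever is peculiar to the first gets written into the prediction, including how strongly it responds. People imaging neurons run into this when they keep their old amplitude standards after adopting a faster calcium indicator. Its peaks are smaller, partly because they slip between frames, and normal animals get labeled deficient.

Your virgins are the old standard. Which way they mislead is a fact about these mice, and it rests on limited evidence: they are unaffected by this very regimen, whereas dams separated from their pups drop to almost no burying. You would be abandoning a dose that can work.

So screen in dams, but change your second stage as well. With the litter present, they bury about one of 20 marbles, at home or in a new cage, and you would get another uninformative null. Put each dam alone on 5 cm of sawdust, with her pups warm in another room. Give the final injection as her 30 minutes of acclimation begin, test for 20 minutes, and confirm that vehicle dams score well above that floor.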